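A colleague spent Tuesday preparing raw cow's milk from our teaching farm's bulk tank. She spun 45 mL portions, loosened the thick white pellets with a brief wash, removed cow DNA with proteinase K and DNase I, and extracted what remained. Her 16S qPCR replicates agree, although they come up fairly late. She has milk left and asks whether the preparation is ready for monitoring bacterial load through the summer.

She should add EDTA to the milk before the first spin. Mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM, then spin at 13,000 × g for 20 minutes at 4 °C. Remove the fat, collect the pellet, and continue with host depletion and extraction.

Those thick pellets were clotted casein packed around the cells. Leftover casein probably hampers proteinase K, and even a brief EDTA wash of the pellet does not match preventing the clot. Compared with such a wash, early addition should lower Ct by up to about two cycles, giving three- to fourfold more signal. Her agreeing replicates cannot reveal this shortfall, because they all share it.

The evidence is limited, so she should try both orders on replicate aliquots of her remaining milk, with blanks and template dilutions to detect inhibition. She should judge by 16S signal, since host depletion deliberately removes most total DNA. She must then keep one order all summer, or a change in preparation could resemble declining hygiene.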